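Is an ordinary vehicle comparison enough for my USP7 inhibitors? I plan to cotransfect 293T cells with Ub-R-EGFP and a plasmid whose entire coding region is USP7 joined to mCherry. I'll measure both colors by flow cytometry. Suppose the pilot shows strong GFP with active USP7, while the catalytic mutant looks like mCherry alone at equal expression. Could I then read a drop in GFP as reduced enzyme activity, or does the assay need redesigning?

Compare compound and vehicle wells at matched mCherry, using the constructs you have. With that pilot result, your signal depends on catalysis and the usual reading is sound.

Redesign becomes an issue when a high-affinity nanobody holds the enzyme on the reporter. Truncated USP7 attached through vhhGFP4 can stabilize Ub-R-EGFP almost equally well whether active or dead, and good inhibitors can then look nearly inactive. Such assays need a matched dead fusion and the weaker R35Q nanobody. Your protein consists only of USP7 and mCherry, so there is no tether to weaken. A free enzyme that gives a good signal, with a mutant that gives none, has no need of one.

Here is how to run it:

1. Transfect the reporter with active USP7, the catalytic mutant or mCherry alone. Keep some cells untransfected.
2. Set up matching wells for vehicle and each compound. Include 10 μM FT671 for at least 16 hours as the reference inhibitor.
3. Measure both colors 24 hours after transfection.
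4. Divide cells into logarithmic mCherry bins and fit a four-parameter curve of GFP against mCherry for each condition.
5. Choose a GFP threshold from the untransfected sample, then find the mCherry level at which each curve reaches it. Inhibited cells need more enzyme to get there, or never get there at all.

The catalytic mutant shows what complete loss of activity looks like, so include it in every run. Should FT671 fail while that mutant remains dark, check the dose and treatment time and try expressing less enzyme.

Keep the untethered design and go ahead with your vehicle comparison.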